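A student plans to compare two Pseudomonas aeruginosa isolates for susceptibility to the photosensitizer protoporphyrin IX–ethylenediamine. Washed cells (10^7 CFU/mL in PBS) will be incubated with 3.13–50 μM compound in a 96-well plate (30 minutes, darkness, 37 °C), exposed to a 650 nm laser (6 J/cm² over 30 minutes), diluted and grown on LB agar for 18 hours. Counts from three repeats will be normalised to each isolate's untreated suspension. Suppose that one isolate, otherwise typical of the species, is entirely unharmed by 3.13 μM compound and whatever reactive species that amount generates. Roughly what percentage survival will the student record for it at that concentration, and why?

Survival is the treated count divided by the untreated count. Since neither the compound nor its reactive products harm this isolate at 3.13 μM, the ratio can fall only if something else in the treatment kills cells.

The laser is the obvious candidate, because P. aeruginosa makes its own porphyrins and can be killed by light alone. However, those pigments absorb mainly near 405 nm and only weakly at 650 nm, and even blue-light killing generally takes tens of J/cm² or more. Here, 6 J/cm² over 1,800 seconds is about 3.3 mW/cm² of red light, too little for appreciable photodamage or heating. An hour in PBS causes little growth or death, and the untreated suspension shares it anyway.

Both suspensions should therefore still contain about 10^7 CFU/mL. Dilution and counting will scatter individual repeats by roughly 10–20%, so some may exceed the control. The student will record about 100% survival.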